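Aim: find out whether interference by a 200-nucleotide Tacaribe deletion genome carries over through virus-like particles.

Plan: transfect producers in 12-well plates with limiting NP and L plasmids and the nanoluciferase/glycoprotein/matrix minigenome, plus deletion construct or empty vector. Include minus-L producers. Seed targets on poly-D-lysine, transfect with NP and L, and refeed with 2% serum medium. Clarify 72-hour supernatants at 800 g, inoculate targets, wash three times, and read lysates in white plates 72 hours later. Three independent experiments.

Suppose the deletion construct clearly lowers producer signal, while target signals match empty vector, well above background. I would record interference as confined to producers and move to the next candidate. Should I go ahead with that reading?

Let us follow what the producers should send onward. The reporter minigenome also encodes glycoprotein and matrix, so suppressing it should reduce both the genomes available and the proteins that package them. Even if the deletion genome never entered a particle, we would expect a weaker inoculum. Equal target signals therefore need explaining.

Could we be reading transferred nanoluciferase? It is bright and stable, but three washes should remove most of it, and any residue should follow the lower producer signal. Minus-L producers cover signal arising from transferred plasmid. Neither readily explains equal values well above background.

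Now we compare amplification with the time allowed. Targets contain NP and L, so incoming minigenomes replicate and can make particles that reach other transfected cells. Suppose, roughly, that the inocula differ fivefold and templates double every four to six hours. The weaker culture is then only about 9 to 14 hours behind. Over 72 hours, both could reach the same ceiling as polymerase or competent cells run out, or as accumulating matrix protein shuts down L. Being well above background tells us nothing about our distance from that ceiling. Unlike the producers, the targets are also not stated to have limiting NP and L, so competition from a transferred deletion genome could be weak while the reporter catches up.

What would the targets report if we gave them no plasmids? An incoming minigenome arrives coated in NP and accompanied by L, so it can be transcribed, but has little machinery for amplification or spread. Fewer delivered genomes should then mean less light, and any deletion genome entering alongside would meet the scarcity that favours competition. Our added NP and L are therefore the common source of both ways of losing the effect. Reading earlier or diluting would still leave that supply in place. Omitting it costs signal, but nanoluciferase is bright enough that we may well afford the loss.

We should not record confinement yet, since the helpers could be masking carry-over. We should repeat the transfer, dividing each supernatant between untransfected and supplemented targets, and base the decision on the untransfected set. Its empty-vector signal must stand clearly above the minus-L background and drop when the inoculum is diluted. If the deletion arm is lower there while supplemented targets still match, interference does reach the targets, through reduced delivery, continued competition or both. Only if the arms also match in responsive, untransfected cells should we go to the next candidate.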